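Skimming, I'd have blamed empty soft-agar wells on a bad gel. Yet a cancer cell line can almost stop forming colonies because it spent the preceding days in low serum, even though the agar supplies plenty. Nobody knows why.

Similarly, yeast's ADH2 promoter drives strong expression in cells raised on ethanol, but little in minimal-medium cultures that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited. In both, performance depends on how the cells arrived.

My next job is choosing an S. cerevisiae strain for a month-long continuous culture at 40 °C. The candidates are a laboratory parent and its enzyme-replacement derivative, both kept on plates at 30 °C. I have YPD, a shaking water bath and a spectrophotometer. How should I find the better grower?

These cells will also arrive from somewhere else. Growth at 30 °C corresponds to the low serum or the glucose, and the first hot flask will partly report on it. Neither parallel gives me the direction. The particular fact here is that a heat advantage can stay hidden for a day or two, possibly while inherited enzymes and lipids last. I could call a tie and pick the poorer strain.

I'll therefore start five lineages per strain in YPD at 40 °C, reading each and resetting it to OD600 0.1 every 24 hours. I'll allow seven passages, or more if densities still drift, and choose by comparing lineage means across the final three stable passages.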